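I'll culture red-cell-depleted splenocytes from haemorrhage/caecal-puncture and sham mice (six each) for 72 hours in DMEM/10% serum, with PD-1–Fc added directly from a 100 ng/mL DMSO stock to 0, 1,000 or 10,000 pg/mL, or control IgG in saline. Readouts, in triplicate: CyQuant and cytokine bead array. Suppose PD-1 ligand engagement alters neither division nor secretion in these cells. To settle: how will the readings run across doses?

If ligand engagement changes nothing, the protein itself should give flat readings across doses. The solvent, however, rises with the dose. The stock is 100,000 pg/mL, so reaching 1,000 pg/mL takes a 1:100 dilution and reaching 10,000 pg/mL takes a 1:10 dilution. The cultures therefore contain 0%, 1% and 10% DMSO, and the IgG in saline controls for none of it.

Primary splenocytes generally tolerate about 0.1% DMSO. At 1% for 72 hours, proliferation and cytokine production can be reduced, although the extent varies by cell type and cytokine. At 10%, three days at 37°C will damage membranes and kill most of the cells. The accompanying 10% dilution of the medium is minor by comparison.

CyQuant reports DNA content, so it will fall as division stops and dead cells disintegrate or are removed with the medium. Residual DNA from dead cells may keep the signal above blank, and the drop may look modest if the untreated cells divide little. Secreted cytokines should fall sharply, although dying cells can release some preformed mediators. Neat DMSO may also denature PD-1–Fc, which would make a real ligand effect hard to detect but would not alter the solvent toxicity.

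The readings should therefore run downward with dose: highest at zero and with IgG, unchanged to moderately lower at 1,000 pg/mL, and clearly lower at 10,000 pg/mL, with most cytokines near background. This should occur in both injured and sham mice, and would mimic suppression by PD-1–Fc. The remedy is to prepare fresh protein in PBS with carrier protein, match the vehicle and addition volume in every well, and check viability. If the present stock is used, 1% and 10% DMSO-only wells should reproduce the decline.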